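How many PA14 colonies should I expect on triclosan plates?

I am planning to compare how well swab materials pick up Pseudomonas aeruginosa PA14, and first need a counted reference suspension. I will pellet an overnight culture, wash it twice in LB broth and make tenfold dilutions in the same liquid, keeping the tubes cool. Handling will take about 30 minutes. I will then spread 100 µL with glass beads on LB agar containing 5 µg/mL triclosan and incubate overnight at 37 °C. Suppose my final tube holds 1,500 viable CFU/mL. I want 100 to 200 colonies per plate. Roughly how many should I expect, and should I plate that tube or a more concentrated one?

A tenth of a milliliter from a tube holding 1,500 CFU/mL carries 150 viable cells. For me to see far fewer colonies, something would have to kill those cells, stop them growing or make several of them appear as one.

Triclosan is my first suspect, because 5 µg/mL would stop many bacteria. But P. aeruginosa has FabV, an enoyl reductase that triclosan barely inhibits, along with effective efflux pumps. Standard Pseudomonas isolation agar contains about five times my concentration. Resistance is a property of the whole population, so I am not relying on a rare subpopulation to form colonies, and nothing suggests that my PA14 is a sensitized mutant.

Could the handling injure cells enough to make that dose matter? Damaged cells sometimes fail on selective agar while still growing on plain medium. Here, though, they stay in LB throughout, with no osmotic shock, starvation, detergent or drying. Half an hour in cool broth is mild treatment. I also doubt that the count will drift upward, since cells from an overnight culture need time to resume division and cooling slows them further. Any loss during pelleting is already accounted for, because the stated concentration belongs to the final tube.

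That leaves the plating itself. PA14 can clump, but a figure expressed in CFU already counts a clump as one unit. Glass beads carry away a little liquid, though hardly enough to push me out of range. Random sampling around 150 gives a standard deviation of about 12, so most plates should fall between 125 and 175, with pipetting adding a little scatter. The tube ten times stronger would give about 1,500 colonies, far too crowded to count.

I expect about 150 colonies per plate, and I am confident that triclosan at this dose will not appreciably lower the count. I will plate 100 µL from the 1,500 CFU/mL tube as planned.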